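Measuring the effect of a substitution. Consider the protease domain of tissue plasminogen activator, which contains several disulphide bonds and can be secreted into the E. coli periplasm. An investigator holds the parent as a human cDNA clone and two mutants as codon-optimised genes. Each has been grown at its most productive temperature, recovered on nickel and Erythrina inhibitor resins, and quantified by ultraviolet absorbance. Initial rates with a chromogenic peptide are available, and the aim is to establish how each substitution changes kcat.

These data give only apparent constants. Coding sequence and expression temperature can change measured turnover severalfold in an otherwise identical protease, and inhibitor chromatography does not reliably remove the difference. The mutants should therefore be reconstructed in the parent's gene. Express the parent at 30 °C and 37 °C, select the temperature giving greater specific activity, and process every construct identically. Divide Vmax by titrated active sites where possible, and accept only effects larger than the variation among independent preparations. How widely proteases share this sensitivity is uncertain; producing the parent from both gene versions checks it directly.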